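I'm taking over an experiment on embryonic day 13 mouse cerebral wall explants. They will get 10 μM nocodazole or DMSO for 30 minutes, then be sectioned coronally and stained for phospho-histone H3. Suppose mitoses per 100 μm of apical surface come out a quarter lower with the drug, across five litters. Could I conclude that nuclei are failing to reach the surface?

The claim concerns a number of cells, but the measurement is a quotient, and I haven't shown that its bottom half holds still. If a treatment enlarges the divisor, the result sinks by itself. Protein pull-downs can go wrong this way: more bait sometimes stays on the beads when a partner binds, so expressing partner per recovered bait undersells the good binder.

My equivalent of the bait is surface length. Progenitors deprived of microtubules can shorten and broaden, thinning the wall and lengthening the apical edge about 1.2–1.3-fold. At 1.25-fold, my density of 75% of control would really be about 94%. Most of my migration defect would be geometry.

So I couldn't conclude that yet. Nor can I borrow the factor, since findings vary among labs. I'll trace the edge between identical landmarks before and after treatment, divide the drug's length ratio by DMSO's, and multiply treated density by the result, carrying its error along. Enlarged ZO-1 outlines, viewed en face, should confirm any spreading. A deficit remaining after correction would be compatible with impaired migration, though I'd need live tracking to quantify blocked arrivals.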